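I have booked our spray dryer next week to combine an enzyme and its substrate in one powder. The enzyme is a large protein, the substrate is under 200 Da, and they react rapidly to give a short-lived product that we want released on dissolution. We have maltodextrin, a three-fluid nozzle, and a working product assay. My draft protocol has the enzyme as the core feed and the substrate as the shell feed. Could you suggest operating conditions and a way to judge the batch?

Reverse those feeds first, so that substrate runs inside and enzyme outside. Your main risk is reaction during the second or so of drying. The core remains liquid longest, and the likely trouble is that mobile substrate reaches enzyme still active there. For alliinase and alliin, that layout gives up something over a fifth of the product while providing shelter the enzyme hardly needs.

Start with 3% maltodextrin in each feed, both at 2.5 mL/min, with the inlet at 120 °C and the outlet at 50 °C or less. Load substrate at 1–4% of carrier mass and enzyme at about a tenth of the substrate mass, adjusting for activity.

This advice rests on one enzyme pair, and your protein might suffer at the droplet surface, so run your original layout too. As a reference, dry each reactant alone and mix the powders to matching loadings.

Dissolve all three and assay after conversion, allowing an hour if your product lasts that long. Spike any weak sample with fresh enzyme. Recovery means active enzyme was limiting, while no recovery suggests the substrate was already gone. Protect every powder from humidity.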